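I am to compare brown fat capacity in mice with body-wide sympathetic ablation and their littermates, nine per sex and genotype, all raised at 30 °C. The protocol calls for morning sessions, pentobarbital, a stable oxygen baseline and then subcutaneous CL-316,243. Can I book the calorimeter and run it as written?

I'm asking about one tissue with a lesion that touches many. Whatever else it disables will get charged to that tissue, and a routine procedure could bring the extra weakness out. Mice lacking iNOS gather lymphocytes in inflamed nodes normally, yet can fail to after irradiation and marrow transfer, possibly because vessels dilate poorly. That looks misleadingly like weak proliferation.

My equivalent of irradiation is pentobarbital. It depresses breathing and circulation, and these mutants probably can't make up the oxygen supply. I could report a large defect in perfectly good fat.

I'll rewrite the protocol for awake mice: 33 °C, 90 minutes to acclimate, saline to capture the handling response, and then 1 mg/kg CL once they settle. If a gap survives, I'll measure respiration in freshly digested brown fat before calling it a tissue defect.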